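Can an experiment be too late for extra replicates to save it? In screens for factors that make stem cells differentiate, strong responders change within a day, then grow slowly and die more often. After several days, there may be too few left to test.

Drug formulators face something similar. In simulated digestion, the drug held in the watery phase can drop sharply and then rebound, perhaps because early digestion products temporarily exceed what the medium can dissolve. In each case, later events wear away the early effect.

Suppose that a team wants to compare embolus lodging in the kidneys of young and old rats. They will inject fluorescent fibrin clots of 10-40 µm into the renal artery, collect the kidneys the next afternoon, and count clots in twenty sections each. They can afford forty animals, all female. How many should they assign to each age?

That calculation assumes that the difference survives the wait. If both groups lose what is being counted, they converge on zero, and replication only confirms the tie. Here clots stand in for the dwindling cells, and the team could wrongly conclude that age doesn't matter.

There is reason to suspect this. Limited evidence from rat brain shows that such clots can vanish from vessels and surrounding tissue within 24 hours, although they last days in mice. The kidney needs its own check.

Before fixing group sizes, the team should sample both ages immediately after injection and at 1, 3, 6 and 24 hours. A small, known dose of differently coloured plastic beads will identify failed injections. Clearance should show as a falling clot-to-bead ratio. They should collect before that fall, and calculate sample size from the variation at that time.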